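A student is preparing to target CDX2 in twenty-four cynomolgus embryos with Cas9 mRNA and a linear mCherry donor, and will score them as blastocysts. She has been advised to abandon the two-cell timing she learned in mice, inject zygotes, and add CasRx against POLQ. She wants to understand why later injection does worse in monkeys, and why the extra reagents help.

**1. Why does later injection give fewer positive embryos?**

The effect is clear, but its cause is unsettled. With this cynomolgus reporter, two-cell injection gives a much lower positive share than zygote injection, the reverse of the order in mice. Four-cell injection comes last, even with all blastomeres injected and despite being nearer to genome activation.

Homology-directed repair works mainly in S and G2, so a short G2 is one possible reason for the four-cell result, and inaccessible chromatin is another. Alternatively, late injection could damage embryos or leave mosaics with too few fluorescent cells to score. Each explanation leaves the zygote as the better choice.

**2. What does targeting POLQ contribute?**

It adds about 25 percentage points to the reporter-positive rate in cynomolgus embryos. The rationale is that a resected break can be repaired either from the donor or by microhomology-mediated end joining, which depends on POLQ. CasRx degrades POLQ RNA, temporarily restraining that second route while leaving the gene unchanged.

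**3. What should she do with her twenty-four embryos?**

She should first PCR-amplify and purify the donor, with arms about 800 bp long. She then prepares an RNase-free mix of 10 µl, holding donor (100 ng/µl), Cas9 mRNA (100 ng/µl), CDX2 sgRNA (50 ng/µl), CasRx mRNA (100 ng/µl) and four guides against POLQ (50 ng/µl each).

Six hours after sperm injection, she verifies that each egg has two pronuclei and injects 1–3 pl. All twenty-four should receive this mix as zygotes, with none held back for a later stage. She then cultures them in HECM-9 at 37 °C in 5% CO2, adds 5% FBS from eight cells, and identifies the positive blastocysts by fluorescence or genotyping.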